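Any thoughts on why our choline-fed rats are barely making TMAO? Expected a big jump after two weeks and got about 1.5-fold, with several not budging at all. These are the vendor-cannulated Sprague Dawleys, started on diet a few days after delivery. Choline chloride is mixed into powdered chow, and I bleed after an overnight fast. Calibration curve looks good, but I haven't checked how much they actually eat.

My best bet is that the overnight fast is hiding much of the rise, because rats clear TMAO into urine within hours. Bleed them fed, at a fixed time near lights-on, discarding the catheter lock solution first to avoid dilution.

For the rats that haven't budged, I'd suspect antibiotics given at cannulation. Gut bacteria must convert choline to TMA before the liver can make TMAO, and they can take weeks to recover. Ask the vendor what was given, including in the water and lock solution. If they were treated, allow three to four weeks of recovery with soiled bedding from untreated rats.

Low intake comes third. Weigh the rats and their food for three days, allowing for spillage. Choline chloride draws moisture and mixes unevenly, so a pelleted diet with about 1% added choline is more dependable.

To separate these quickly, compare fed and fasted plasma from the same rats. If fed levels are high, just change your timing. Otherwise, gavage d9-choline and measure d9-TMAO at about 4, 8 and 24 hours, alongside a few unoperated rats. A normal response points to intake, while little labelled TMA or TMAO points to the flora.

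If plasma stays erratic, use 24-hour urinary TMAO, and order the next batch without antibiotics if your vet agrees.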